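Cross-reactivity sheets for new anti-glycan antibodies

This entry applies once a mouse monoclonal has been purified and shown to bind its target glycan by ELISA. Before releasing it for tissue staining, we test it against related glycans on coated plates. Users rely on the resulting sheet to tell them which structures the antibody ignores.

1. Obtain every glycan on both polyacrylamide and human serum albumin, flagging any unavailable form. This matters most, because one carrier alone can hide a cross-reaction. How often that happens is poorly known, so inspect each pair.
2. File structures, spacers and loadings, since these may affect recognition.
3. Coat at about 10 µg/ml, verify coating and titrate. Subtract the matching glycan-free carrier and compare within carriers. Verification shows presence, but cannot show access for the new antibody.
4. Incubate at 4°C and the working temperature, since weak binding may appear only in the cold.
5. Stain glycosyltransferase-transfected and empty-vector cells to corroborate the pattern under natural presentation.
6. Compete positives with soluble conjugate, starting near 400 µg/ml, using a non-binding conjugate to control for nonspecific inhibition.
7. List reproducible, specific binding with its carrier and temperature. Mark disagreements as presentation-dependent, because averaging conceals them.
8. Enter "no detectable binding" only when both carriers fail at both temperatures with working controls. Leave single-carrier negatives, and those the cells contradict, unresolved.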